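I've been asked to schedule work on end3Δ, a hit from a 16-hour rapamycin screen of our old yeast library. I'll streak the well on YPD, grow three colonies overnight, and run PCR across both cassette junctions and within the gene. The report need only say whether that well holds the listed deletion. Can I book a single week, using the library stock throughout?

This is a sick mutant with many passages behind it, so faster-growing variants may have replaced the original. That misleads when the stock's health is used to predict a remake's. Library end3Δ can tolerate overnight rapamycin, probably through suppression, whereas fresh knockouts die extensively and the work needs acute depletion with an early readout.

But my report concerns only which gene is missing. A suppressor elsewhere cannot restore the deleted sequence or move the cassette, so suppressed and unsuppressed cells give identical bands.

One week will do. I'll streak on Monday, inoculate on Thursday and run the PCR on Friday with a parental control, looking for both junction products and no internal product.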